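Dear student,

At position 289, the envelope protein of one HIV strain lacks a sugar. Immunologists restore it by mutation, and often assume that any antibody thereby blocked must recognise the gap. But antibodies to a neighbouring site are blocked too, so the tally for the gap comes out too high. Any change that disturbs two things can inflate our estimate of the one we meant to disturb. Now consider your project.

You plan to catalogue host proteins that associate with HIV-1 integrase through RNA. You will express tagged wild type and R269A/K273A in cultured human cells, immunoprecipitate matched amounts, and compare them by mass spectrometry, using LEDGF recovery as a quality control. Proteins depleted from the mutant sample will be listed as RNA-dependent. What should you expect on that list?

You too are defining a category by what vanishes after one alteration. Proteins held through RNA correspond to the antibodies against the gap. Proteins that need the altered residues for their own binding correspond to the neighbours, and will be counted with them. Expect the list to overstate RNA dependence.

The analogy can't name those proteins, but one is known. INI1/SMARCB1 needs the same C-terminal residues as RNA, and your mutation impairs both interactions about equally. It will probably make your list even though it can bind without an RNA bridge. LEDGF binds elsewhere and will give no warning.

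Measure purified wild-type and mutant domains against INI1 183–304 and TAR RNA in separate, parallel reactions at about 100 mM NaCl, and blot your immunoprecipitates for INI1. Label the list "sensitive to R269A/K273A", and call an entry RNA-dependent only with independent evidence.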